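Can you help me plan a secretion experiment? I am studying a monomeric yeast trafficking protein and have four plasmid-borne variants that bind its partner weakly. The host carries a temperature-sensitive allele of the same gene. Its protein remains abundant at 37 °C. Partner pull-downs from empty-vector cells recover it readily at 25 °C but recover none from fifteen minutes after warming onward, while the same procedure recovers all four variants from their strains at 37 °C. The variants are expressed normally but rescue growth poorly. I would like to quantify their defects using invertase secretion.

You can do this in the strain you have. A temperature-sensitive host misleads when its inactivated protein continues to occupy the partner, so that weak binders are shut out and seem less capable than they are. It can also flatter mutants of a self-assembling protein by contributing subunits. Either situation calls for a depletion or deletion host. These effects have not appeared consistently across labs, which is why you should check how your own allele behaves.

Your pull-downs have done that. The resident protein lets go of the partner after warming, in an assay sensitive enough to catch your weak binders. It is also a monomer, so mixed assemblies are not an issue.

1. Grow at least three independent transformants of each variant at 25 °C, together with wild-type plasmid and empty vector.
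2. Move exponentially growing cultures to 37 °C for thirty minutes, which takes you past the point at which the resident protein releases the partner.
3. Transfer the cells to prewarmed low-glucose medium to induce invertase. Use the same induction time for every culture, and keep a starting sample for background subtraction.
4. Stop secretion by chilling the cells in azide. Measure external invertase on intact cells and total invertase on an equal, lysed portion.
5. Subtract the starting values, then calculate percent secretion as 100 × external activity/total activity.
6. Blot samples from the same cultures to document expression during the assay.
7. Compare each variant with wild type and empty vector, and show the variation among transformants.

If a variant secretes less than wild type at comparable expression, report it as defective for secretion at 37 °C. The poor growth can likewise be attributed to the variants at that temperature. Include the pull-downs in the paper, since they support that interpretation.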